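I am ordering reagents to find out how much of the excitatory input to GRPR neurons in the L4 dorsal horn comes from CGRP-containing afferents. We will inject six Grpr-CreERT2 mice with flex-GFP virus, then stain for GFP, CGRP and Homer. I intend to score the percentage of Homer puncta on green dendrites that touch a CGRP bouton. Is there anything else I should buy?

Add AAV9-hSyn-flex-PSD95-tagRFP to the order. GRPR neurons have many synapses where Homer hardly shows, even though their Homer1 mRNA is not reduced and surrounding synapses label clearly. If the overlooked sites favour particular inputs, your percentage will be skewed.

Mix it with the GFP virus at about 5 × 10⁹ genome copies per 300 nl, and give tamoxifen four to five days after surgery. With CGRP switched off, select tagRFP puncta throughout dendrites carrying both labels. Then switch it on and report the percentage facing CGRP boutons.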